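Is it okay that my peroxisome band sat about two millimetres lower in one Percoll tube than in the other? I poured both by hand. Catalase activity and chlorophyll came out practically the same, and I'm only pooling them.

Yes, that's fine, so go ahead and pool them. Two millimetres is ordinary variation for hand-poured gradients, since a small difference in layer volume or a little mixing at an interface will shift a band that far. Matching catalase and chlorophyll tell you that peroxisome recovery and chloroplast contamination were about the same in both tubes.

If you collect bands from a pair like this again, follow the band in each tube by eye, because drawing from a fixed height could leave some behind. Marking the layer heights on the tubes before pouring will bring them closer, but there's no need to change anything.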